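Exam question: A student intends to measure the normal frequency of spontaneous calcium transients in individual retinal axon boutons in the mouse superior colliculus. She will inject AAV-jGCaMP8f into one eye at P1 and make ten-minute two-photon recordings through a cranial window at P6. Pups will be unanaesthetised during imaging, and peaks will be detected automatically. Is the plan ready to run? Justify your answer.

Model answer: Suppression of activity by anaesthetic would ordinarily be the first objection, but these pups are imaged without it. Less obvious is the pairing of a tiny compartment with a short expression period. A structure containing little reporter emits too few photons for its lesser signals to be told from background fluctuation, so it appears less active than it is. Boutons given five days to acquire indicator may be in that state, and the student would then understate their frequency.

There is a precedent in pre-hearing cochlear afferent terminals, where neonatal AAV9-syn-jGCaMP8f reveals some tenfold fewer events than transgenic GCaMP6, probably owing to low expression. Baselines there call for the transgenic despite its older sensor. Retinal cells may express the virus well, so this is grounds for a check.

The plan is ready only for a pilot. She should image a transgenic GCaMP6 line that labels retinal axons, matching age, depth, duration and detection criteria, and plot each bouton's rate against brightness and noise in both groups. Similar rates, with no fall among dim boutons, would support the virus. If viral rates are several times lower, she should measure the baseline in the transgenic.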